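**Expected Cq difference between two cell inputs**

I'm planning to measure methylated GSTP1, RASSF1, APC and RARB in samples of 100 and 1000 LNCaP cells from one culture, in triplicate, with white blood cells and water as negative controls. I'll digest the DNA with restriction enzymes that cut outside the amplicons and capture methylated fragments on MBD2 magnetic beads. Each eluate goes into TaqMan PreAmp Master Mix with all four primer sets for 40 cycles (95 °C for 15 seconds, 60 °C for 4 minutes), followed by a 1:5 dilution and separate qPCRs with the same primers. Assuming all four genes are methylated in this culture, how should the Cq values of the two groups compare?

With ten times as many cells, I'd start from a Cq about 3.3 cycles lower, but that requires every step to preserve the ratio. Digestion outside the amplicons should do so. Capture losses could add scatter at 100 cells, though a few hundred starting copies per gene should leave enough to detect.

What worries me is the 40 cycles of preamplification, since this mix is intended for about 10 to 14. Forty doublings is roughly a trillionfold amplification. Assuming around 50 nM of each primer in 25 µL, I have enough primer for only roughly 10^12 products per target. Even 20 captured copies would reach that ceiling at around cycle 35, and 200 copies at around cycle 32. Poor efficiency might preserve some difference for a weak assay, but the four-minute annealing and extension step favours efficient copying. The smaller sample therefore has time to catch up, and diluting both 1:5 cannot restore the ratio.

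So I expect both groups to give very early, nearly identical Cq values for each gene, possibly too early for reliable baseline subtraction. That would show detection without measuring the amount of methylated DNA. Even a few unmethylated fragments carried over on the beads could make the white cell control strongly positive. To see the expected 3.3-cycle gap, I'd reduce preamplification to 10 to 14 cycles and check linearity with a methylated DNA dilution series taken through the whole procedure.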